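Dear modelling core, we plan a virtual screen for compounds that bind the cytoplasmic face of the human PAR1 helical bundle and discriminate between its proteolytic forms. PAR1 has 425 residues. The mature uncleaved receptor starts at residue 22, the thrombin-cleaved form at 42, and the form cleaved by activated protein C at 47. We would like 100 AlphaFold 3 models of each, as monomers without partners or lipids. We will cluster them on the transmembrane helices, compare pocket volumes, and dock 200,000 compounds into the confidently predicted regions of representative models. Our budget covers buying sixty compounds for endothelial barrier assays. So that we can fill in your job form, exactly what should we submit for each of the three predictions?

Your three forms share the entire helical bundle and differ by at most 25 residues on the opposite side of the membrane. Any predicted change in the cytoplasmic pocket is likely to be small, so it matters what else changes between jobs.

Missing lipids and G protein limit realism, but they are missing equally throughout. A feature shared by all three could still hide a difference, though, if it pushed every pocket toward the same shape. What could touch that pocket in a monomer? The amino termini are extracellular and must stay, since they are your intended variable. The disordered carboxyl tail is cytoplasmic and long enough to double back into the empty G protein site. Your volumes might then measure the room made for that tail, even after you filtered it out for low confidence.

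I can reason my way to that possibility, but not to its likelihood. Computational experiments, though limited in scope, have found that AlphaFold 3 frequently tucks the tail into this cavity. Inspecting one full-length batch with low-confidence residues visible is enough to look for it.

Submit residues 22–390, 42–390 and 47–390 as single chains, so that each stops just beyond helix 8. Use the same settings and twenty seeds with five samples each. Before docking, confirm that differences between forms recur across separate groups of seeds. I am confident that removing the tail from the input makes this a fairer test of cleavage, though cluster frequencies will not be physical populations and your assays must establish selectivity.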